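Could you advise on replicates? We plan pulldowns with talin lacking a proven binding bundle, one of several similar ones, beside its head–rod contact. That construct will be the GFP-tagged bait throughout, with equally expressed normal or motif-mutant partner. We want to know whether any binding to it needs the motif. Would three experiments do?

Three is a reasonable start. Your bait does catch the eye, because cutting a piece from a self-folded protein can free activities that it was holding down. In talin, losing a genuine site can lift partner recovery above wild-type, possibly by uncovering other bundles. That misleads anyone who takes wild-type as the maximum and reads the difference as one bundle's contribution.

It may well happen in your construct, but both your arms contain the same talin. Whichever sites are available, you're asking whether they need the motif.

Go ahead with three independent transfections, processing each pair together with your usual tag-only control. Divide partner signal by captured bait, and compare normal with mutant partner within each experiment.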